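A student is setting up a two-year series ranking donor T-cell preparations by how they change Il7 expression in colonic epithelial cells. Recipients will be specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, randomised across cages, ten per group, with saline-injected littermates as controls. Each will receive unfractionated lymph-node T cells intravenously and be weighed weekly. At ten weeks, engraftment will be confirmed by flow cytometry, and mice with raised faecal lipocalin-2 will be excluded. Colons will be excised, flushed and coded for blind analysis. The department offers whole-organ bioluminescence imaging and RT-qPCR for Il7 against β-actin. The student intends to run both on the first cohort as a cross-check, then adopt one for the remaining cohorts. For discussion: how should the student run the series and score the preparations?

The ranking is meant to reflect Il7 expression in epithelial cells, so it helps to ask which cells contribute to each readout. Colonic Il7 also comes from stromal cells and lymphatic endothelium, and both proposed assays pool these sources with the epithelium.

Whole-organ light depends on promoter activity per cell, the number of expressing cells, luciferin delivery and tissue absorption. Restoring T cells to a Rag1-deficient mouse can alter epithelial turnover and crypt size, so a preparation could dim the colon by reducing cell numbers without changing expression in any cell. Whole-colon RT-qPCR has a related weakness. Arriving lymphocytes contribute β-actin but almost no Il7, and any shift in the proportions of epithelium and stroma also moves the ratio. The two assays could therefore agree in the first cohort because both respond to tissue composition. Randomisation and saline controls cannot remove an effect caused by the transfer itself.

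Overt colitis worries me less. Unfractionated lymph-node cells include regulatory T cells, which normally restrain it, and weights and lipocalin-2 provide a check. Exclusions should consequently be few, although normal lipocalin-2 does not establish unchanged tissue composition. Failed engraftment is covered by flow cytometry, and cage differences in microbiota are addressed by the allocation.

I am fairly confident that either whole-organ assay risks ranking preparations partly by how they remodel the colon, though I cannot say how large that distortion would be. I would keep the animal design and make two changes. First, use RT-qPCR on purified epithelium throughout, releasing cells from a fixed colonic segment with cold EDTA and promptly sorting live EpCAM-positive, CD45-negative cells. The release must include whole crypts, and the sort matters because intraepithelial lymphocytes come away too. Second, use the first cohort to establish reference genes that remain stable in those cells, instead of assuming β-actin does or choosing an assay by agreement with imaging. Score each preparation as the log fold change in epithelial Il7 relative to its own cohort's saline littermates.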